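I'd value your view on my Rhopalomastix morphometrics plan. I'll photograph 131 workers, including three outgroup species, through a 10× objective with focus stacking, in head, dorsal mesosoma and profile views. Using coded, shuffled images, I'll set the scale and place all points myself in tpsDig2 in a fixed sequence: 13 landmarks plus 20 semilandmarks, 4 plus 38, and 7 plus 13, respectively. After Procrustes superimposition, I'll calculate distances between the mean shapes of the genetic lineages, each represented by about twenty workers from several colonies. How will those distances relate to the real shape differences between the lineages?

I first wonder whether hand placement could blur or invent differences between such similar ants. To invent a consistent difference, the error would need to follow lineage, and one operator working through coded, shuffled images makes that unlikely. Random placement error shrinks about 4.5-fold in a mean of twenty workers, so it would have to be several times the lineage difference to swamp it. With semilandmarks evenly spaced or slid, I wouldn't expect that.

I also consider that noise in two means adds, on average, to their squared distance. With twenty independent workers each, identical lineages would sit roughly a third of the within-lineage spread apart, somewhat more when nestmates resemble one another. But a true separation equal to that spread would be inflated by only about 5%, or perhaps 10 to 20% with strong colony effects. This matters mainly for pairs that barely differ.

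I therefore expect your distances to be good estimates of the real differences in the photographed shapes, with a small upward bias that is proportionally greatest for the closest pairs. I would compare distances within each view, since the point sets differ, and judge the smallest against a null obtained by permuting whole colonies.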